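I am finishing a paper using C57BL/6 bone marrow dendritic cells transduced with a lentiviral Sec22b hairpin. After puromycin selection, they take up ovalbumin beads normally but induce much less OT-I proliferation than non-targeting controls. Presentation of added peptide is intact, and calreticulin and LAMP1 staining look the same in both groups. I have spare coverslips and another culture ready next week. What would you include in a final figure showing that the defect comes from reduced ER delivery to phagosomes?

Use those coverslips to look at storage endosomes before you settle on that conclusion. These vesicles carry insulin-regulated aminopeptidase (IRAP) and syntaxin 6, and Sec22b shRNA can remove nearly all of them while sparing the compartments you stained. IRAP trims peptides and its endosomes delay phagosome maturation, so cells without it cross-present poorly even when ER delivery works. You could be giving the ER too much credit.

1. Stain Sec22b together with IRAP and with syntaxin 6. Include GM130 for the Golgi and keep LAMP1 as the unchanged control. Add EEA1 if you have room, since ordinary early endosomes should be largely spared.
2. Take confocal stacks of ten or more planes, with no saturation and the same settings for both groups.
3. Plot each cell's mean marker intensity against its Sec22b intensity. This is your most informative panel, because variable silencing gives you a range of doses. With endosome loss, IRAP and syntaxin 6 should follow Sec22b closely and EEA1 weakly, while GM130 may move the opposite way.
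4. Syntaxin 6 also sits in the trans-Golgi network. On sum projections, divide integrated density by area inside and outside the Golgi, then compare outside-to-inside ratios to separate redistribution from overall loss.
5. If the endosomes are depleted, give next week's cells ovalbumin beads for 20 minutes and chase for zero or 40 minutes. Measure LAMP1, Rab7 and remaining ovalbumin on isolated phagosomes by flow cytometry. Earlier marker arrival and faster degradation would resemble IRAP deficiency.
6. Measure phagosomal calnexin or TAP to assess ER delivery itself, ideally beside IRAP-knockout cells. An inhibitor will not reproduce their maturation defect.
7. Test whether shRNA-resistant Sec22b restores both endosomes and OT-I responses.

The rescue matters because the endosome effect is known from just one hairpin, which may act off target, and has not been shown to cause the presentation defect. If both markers are preserved in your cells, you can regard this alternative as unlikely.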